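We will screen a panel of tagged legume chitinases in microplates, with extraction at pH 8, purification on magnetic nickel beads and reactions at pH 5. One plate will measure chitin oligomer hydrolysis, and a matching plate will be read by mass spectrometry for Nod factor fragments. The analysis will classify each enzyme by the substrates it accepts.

Ordinarily, enzymes positive only on oligomers would be labelled unable to cleave Nod factors, but these conditions can conceal that ability. For each, we will divide one pellet between routine purification and pH 7.5 purification with immediate glycerol addition and neutralisation. Equal amounts will be assayed fresh for 12 hours at pH 5 and pH 7, with empty-vector and oligomer controls. If a change produces fragments, we will adopt it. If none does, we will assign a negative only after testing higher enzyme doses, further Nod factors and a known Nod factor hydrolase.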